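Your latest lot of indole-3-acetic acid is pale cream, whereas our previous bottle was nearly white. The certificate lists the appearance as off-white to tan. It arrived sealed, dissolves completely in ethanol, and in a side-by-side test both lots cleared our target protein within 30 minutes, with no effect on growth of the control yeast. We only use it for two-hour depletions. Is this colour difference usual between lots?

Yes, that is normal variation between lots, and pale cream is within the off-white to tan specification. Indole compounds readily pick up a tint from traces of oxidation products, at levels too low to change the effective concentration. Your side-by-side test shows that this lot works and is tolerated by your yeast, so use it at your usual concentration for your two-hour depletions without further checks.

Keep the powder dry and dark at the temperature on the label, and let the bottle reach room temperature before opening. Ethanol stocks keep best at −20°C in small, tightly capped aliquots wrapped in foil.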